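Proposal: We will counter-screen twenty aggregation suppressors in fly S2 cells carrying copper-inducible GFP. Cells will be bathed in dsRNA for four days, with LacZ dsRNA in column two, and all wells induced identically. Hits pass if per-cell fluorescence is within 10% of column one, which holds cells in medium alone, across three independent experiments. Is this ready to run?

Review: Any filter that passes whatever resembles a reference depends on that reference doing nothing. If it depresses the signal, candidates that do likewise look innocent. LacZ dsRNA can lower reporter expression, possibly by silencing a host gene through a chance match, so a hit that equals it may simply be making less protein.

That error requires the reference wells to receive something active, however, and yours receive no dsRNA. LacZ is on the plate but never enters the calculation. A hit that costs a fifth of the expression will read a fifth low and be rejected, whatever happens in column two. Run the counter-screen as written, scoring against column one.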